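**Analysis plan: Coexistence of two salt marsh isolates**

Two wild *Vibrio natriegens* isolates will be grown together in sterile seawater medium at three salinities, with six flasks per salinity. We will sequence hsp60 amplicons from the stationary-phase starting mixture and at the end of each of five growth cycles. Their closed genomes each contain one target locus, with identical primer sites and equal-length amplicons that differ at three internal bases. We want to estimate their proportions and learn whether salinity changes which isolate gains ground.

**Basis for quantification**

Read proportions will serve directly as estimates of isolate proportions. In mixed-species hsp60 surveys, that reading can fail because templates differ in copy number and may differ in primer affinity, with *V. vulnificus* and *V. cholerae* likely to be overstated. These two isolates offer the same number of targets and the same primer sites on nearly identical amplicons. We therefore need no efficiency factors.

**Procedure**

1. We will trim primers, merge read pairs and discard low-quality reads. Extraction blanks and uninoculated medium will be examined for contamination.

2. We will assign a read only when all three distinguishing bases agree with one isolate. Conflicting reads may be errors or chimeras, and their frequency will be reported.

3. For each sample, the share of isolate A will be n_A / (n_A + n_B), where n is the assigned read count. Samples with too few reads for a useful estimate will be sequenced again.

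4. For each flask, we will regress ln[(n_A + 0.5) / (n_B + 0.5)] on cycle number. The added half count keeps the ratio defined at zero. A positive slope means that A is gaining, and time points after an isolate becomes undetectable will be reported separately.

5. We will compare slopes among salinities by one-way analysis of variance, after inspecting residuals. The flask is the unit of replication, because reads and repeated samples from one flask are not independent cultures.

6. We will plot every trajectory and give the mean slope and its 95% confidence interval at each salinity. Curved trajectories will be noted, since an advantage that changes with frequency is poorly described by one slope.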